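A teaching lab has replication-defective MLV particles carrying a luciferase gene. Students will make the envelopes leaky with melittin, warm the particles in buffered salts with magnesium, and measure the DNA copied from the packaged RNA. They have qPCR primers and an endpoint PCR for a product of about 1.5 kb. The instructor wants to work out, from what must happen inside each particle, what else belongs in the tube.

Long DNA yield roughly equals the number of surviving cores multiplied by the fraction that copy far enough. IP6 supports the first factor, but even with dNTPs supplied, the second stays small without millimolar ribonucleotides. GTP, UTP and surplus IP6 preserve cores without restoring full copying, so survival cannot predict yield. ATP or CTP supports both factors, for unknown reasons.

It follows that the tube needs dNTPs, 40 µM IP6 and 6.7 mM neutralized ATP or CTP. Other buffers may behave differently, so compare the 1.5 kb band with and without that ribonucleotide.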